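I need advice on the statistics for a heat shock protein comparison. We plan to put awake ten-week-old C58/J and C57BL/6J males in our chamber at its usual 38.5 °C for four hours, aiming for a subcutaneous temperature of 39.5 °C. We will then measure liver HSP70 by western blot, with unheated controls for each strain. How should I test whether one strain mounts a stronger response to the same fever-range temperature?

Test the strain-by-heating interaction on log-transformed, normalised HSP70, but fix the exposure first. C58/J males reach 39.5 °C in air at 33.5 °C, about five degrees below what C57BL/6J males need. At your setting they can top 40 °C, even though they rest cooler, so a stronger band could simply reflect a hotter mouse. One suspicion is that their constant running supplies the extra heat, though poor heat loss or a higher metabolic output would fit too.

Agree a removal temperature with your veterinarian, then monitor two or three C58/J mice beside C57BL/6J mice at 33.5 °C. Turn it up only if they settle below target. A separate, cooler session is my first bet for matching them to your C57BL/6J mice at 38.5 °C. Confirm that every animal stays within 39.5 ± 0.5 °C over a four-hour run, and report both air and body temperatures, since the strains will experience different air.

Hold off collecting livers until the body temperatures match, and then fit the interaction.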